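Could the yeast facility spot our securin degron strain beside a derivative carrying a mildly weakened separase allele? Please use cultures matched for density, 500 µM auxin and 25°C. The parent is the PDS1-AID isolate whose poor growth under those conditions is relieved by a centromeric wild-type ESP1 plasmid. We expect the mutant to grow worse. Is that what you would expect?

Unequal loading is the usual concern with spots, but your matched densities cover that.

Your prediction treats a depleted protein as missing, and remnants can be potent. A yeast gene switched off by glucose can still inhibit growth, probably through leaky expression. With securin, the remnant probably activates separase while failing to restrain it, so cells can be sick from excess activity and a weak allele can improve growth.

That reversal requires separase to be in harmful surplus. In your isolate, adding separase helps, so under these conditions it is in short supply. Your expectation is therefore the right one: lowering activity further should worsen growth. We'll spot both strains as requested, with and without auxin.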